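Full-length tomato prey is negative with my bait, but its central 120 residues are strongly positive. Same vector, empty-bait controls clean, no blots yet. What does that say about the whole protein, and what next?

It says the central region is sufficient for the interaction in yeast, but very little yet about the whole protein. Full-length negatives with positive fragments are common in two-hybrid work, and don't show that the native protein cannot bind.

My first bet is that the full-length fusion is poorly expressed or unstable. Next, it may not reach the nucleus, particularly if it has a transmembrane segment, signal peptide or lipid anchor. Third, the flanks may mask the site, through real autoinhibition or awkward fusion geometry. A repression domain, such as an EAR motif, can also dampen the reporter if this is a transcription factor. Finally, the fragment could expose a sticky surface that is normally buried, which an empty bait doesn't test.

Start by sequencing the whole insert and its junctions, then blot both preys from two or three transformants each. Use the vector's tag and a TCA or NaOH/SDS extract to avoid degradation during lysis. Meanwhile, check targeting predictions and the AlphaFold model to see whether your 120 residues form an exposed domain or part of a larger core. Respot tenfold dilutions on −His with little or no 3-AT, alongside empty bait, and test the fragment against two unrelated baits.

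If the full-length band is weak or missing, move the activation domain to the other end or swap bait and prey, rechecking autoactivation. Remove any predicted targeting or membrane segments. If it stays faint, a flank may be sending it to the proteasome, so try plates with 75 µM MG-132, 0.5% DMSO and 0.003% SDS for uptake, beside DMSO/SDS controls. This won't fix poor expression, so check that the drug strengthens the band.

If the band is strong to begin with, make two constructs, one lacking each flank, cutting in predicted linkers. Recovery of binding identifies the interfering side, although it doesn't by itself prove autoinhibition.

The deciding experiment is co-immunoprecipitation or split luciferase with the full-length proteins in Nicotiana benthamiana, where plant modifications and partners are available. Include the fragment as a positive control and a version with the central region deleted or mutated, confirming that each is expressed. Until then, report only that the central region interacts in yeast.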